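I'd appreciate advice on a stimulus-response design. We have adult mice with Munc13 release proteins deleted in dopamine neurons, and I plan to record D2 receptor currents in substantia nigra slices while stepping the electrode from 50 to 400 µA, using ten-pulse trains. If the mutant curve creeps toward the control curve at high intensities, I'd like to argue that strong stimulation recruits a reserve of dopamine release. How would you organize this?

A quick reading would assign all the extra current to dopamine neurons, although the electrode excites other fibers too. With five pulses at 40 Hz and 250 µA, about half the current in these mutants' nigral slices is reversibly abolished by UK14,304, an α2 adrenergic agonist. Controls lose only about a sixth. The leading hypothesis is that norepinephrine axons supply that part. Your settings may give different fractions, but if stronger shocks recruit more of it, it could pass for a reserve.

Set aside roughly 16 minutes of drug time per cell, and use several cells from each genotype.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors and hold at −55 mV.
2. Begin with the five-pulse setting above, once a minute, and average three stable peaks.
3. Wash in 1 µM UK14,304 for eight minutes and average three steady peaks.
4. Exchange it for 1 µM idazoxan, which blocks α2 receptors, and average three peaks after eight minutes.
5. Repeat in fresh slices with your ten-pulse trains, especially at the high intensities on which your argument rests.

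Wherever the agonist does nothing, use the normal mutant-to-control ratio. Wherever the current sinks without returning, suspect rundown and repeat with vehicle. Wherever it returns, report baseline and drug-resistant amplitudes and label the gap α2-sensitive.

As an exploratory summary, put 100 × mean mutant amplitude / mean control amplitude, both in agonist, next to the normal ratio at each setting. Average cells within each mouse, then bootstrap mice for intervals.

Naming norepinephrine axons as the source would take evidence that their removal abolishes the drug effect, or at least that currents evoked selectively from dopamine neurons are spared. For now, plot both genotypes with and without agonist, and make the top intensity your first priority among the new settings.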